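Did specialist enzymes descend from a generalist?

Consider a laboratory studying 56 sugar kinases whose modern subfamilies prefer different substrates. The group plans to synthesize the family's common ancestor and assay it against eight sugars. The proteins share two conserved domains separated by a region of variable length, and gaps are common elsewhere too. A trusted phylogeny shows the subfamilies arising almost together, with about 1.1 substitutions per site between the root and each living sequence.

The assay describes the ancestor only if the synthesized sequence is close to correct, and at this depth that depends heavily on alignment. Supplying the trusted phylogeny as a guide seems an assured improvement, yet its effect depends on the program. It helps PRANK throughout the tree. With PAGAN and Clustal Omega, it can improve most nodes while considerably damaging those near the root. The cause is not established.

1. Confirm tree height, shape and gap frequency from a preliminary alignment, and locate the target. Aligner choice matters most on star-like trees near one substitution per site and 0.05 indels per substitution. At about twice that height, or two and a half times that indel rate, expect a mostly wrong root from any aligner.
2. Build the primary alignment with MAFFT, whose accurate modes tend to outperform phylogeny-aware programs at the root. These two-domain kinases call for E-INS-i (`--genafpair --maxiterate 1000`). For one domain, use L-INS-i (`--localpair --maxiterate 1000`). Avoid default FSA.
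3. Build a second alignment with PRANK, guided by the trusted phylogeny. If PAGAN or Clustal Omega is unavoidable, let it generate its own guide for the root, and supply yours only for shallower targets.
4. Leave the alignments untrimmed, and perform marginal reconstruction with likelihood-based indel inference. This stage always uses the trusted phylogeny.
5. Compare the ancestors, suspecting any that greatly exceeds the other or the living kinases in length. Scattering homologous residues across columns appears worse than merging unrelated ones, probably because it creates false ancestral residues. Measure the ancestor itself, since alignment length does not predict its length.
6. Assay both credible candidates. Broad specificity found in only one remains uncertain.

These recommendations derive from simplified simulations and may shift with real proteins, unbalanced trees or newer software. To resolve a close choice, simulate on your phylogeny, run each pipeline, and align each inferred root with the true one. Calculate accuracy = 1 − (extra residues + missing residues + mismatches) / pairwise alignment length. Score the root alone, because averaging across nodes conceals its errors.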